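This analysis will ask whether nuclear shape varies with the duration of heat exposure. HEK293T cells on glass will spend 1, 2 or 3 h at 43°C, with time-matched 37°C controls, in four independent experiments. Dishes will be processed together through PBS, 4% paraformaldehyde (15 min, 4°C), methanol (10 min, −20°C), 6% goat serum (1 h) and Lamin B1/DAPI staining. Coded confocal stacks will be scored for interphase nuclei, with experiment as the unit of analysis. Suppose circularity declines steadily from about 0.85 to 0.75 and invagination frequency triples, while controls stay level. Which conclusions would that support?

The main alternative to a real shape change is that processing deforms the nuclei. Methanol dehydrates and can shrink cells, but here it follows paraformaldehyde crosslinking, which largely stabilises the lamina even though fixation is slower in the cold. Shrinkage common to all dishes would also appear in the controls. To explain the result, processing would have to buckle only heated nuclei, increasingly with exposure, and enough to triple invaginations. That would itself require a progressive heat-induced change in the nucleus, and is less likely than fixation preserving existing folds. Live imaging could confirm this but is not a prerequisite.

A second consideration is that prolonged heating can round cells up or initiate apoptosis. Restricting scoring to interphase excludes mitotic lamina breakdown, and DAPI makes condensed or fragmented nuclei recognisable. As a rough calculation, dying cells with a circularity of 0.5 would need to make up nearly 30% of those scored to lower the mean from 0.85 to 0.75, which would be conspicuous. Changes in spreading could contribute, but would be one route by which heat alters nuclear shape.

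The results would support the conclusion that exposure to 43°C progressively alters interphase nuclear shape in HEK293T cells over 1 to 3 hours, reducing circularity by about 12% and tripling the frequency of Lamin B1 invaginations. The level, time-matched controls exclude time in culture as the cause. The findings would leave open the mechanism, whether the change is reversible, and whether it represents adaptation or injury.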